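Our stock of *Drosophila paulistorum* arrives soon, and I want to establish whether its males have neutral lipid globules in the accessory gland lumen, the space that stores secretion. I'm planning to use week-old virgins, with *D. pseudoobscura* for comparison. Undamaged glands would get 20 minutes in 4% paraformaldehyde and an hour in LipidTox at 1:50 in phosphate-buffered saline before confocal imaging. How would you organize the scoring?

Puncture some glands before staining, and leave any negative unscored until you have seen them. Intact *D. willistoni* glands give a misleadingly faint LipidTox picture, while punctured ones show stained globules. Should your species share that behavior, undamaged specimens would suggest a false absence.

Run both preparations of both species through your recipe, with *D. pseudoobscura* as the known positive. Confirm by bright-field and differential interference contrast that opening has left the contents in place. If only punctured glands stain, score presence and puncture routinely.

If they remain dark, treat another opened set with LysoTracker Deep Red at 1:100 in the same saline for an hour. It is not lipid-specific, but guards against one dye failing. When both leave retained contents dark and the control stains, report no detectable neutral lipid structures. Lost contents, a dark control or discordant dyes leave the answer unknown and require another run.

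*"What actually hides the globules, and would that change your plan?"*

Probably the wall restricts dye entry, though opening might instead make dense secretion easier to stain or image. Puncturing addresses either, so include it in your first dissection.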